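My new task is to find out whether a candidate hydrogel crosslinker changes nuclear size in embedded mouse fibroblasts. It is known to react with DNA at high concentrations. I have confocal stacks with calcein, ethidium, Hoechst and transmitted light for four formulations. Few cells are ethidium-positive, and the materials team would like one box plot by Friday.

A box plot can only contain nuclei that I detect. If this chemical damages nuclei until they no longer stain, the worst formulation could look harmless because only its healthiest cells get measured. Sparse ethidium staining does not settle that, since it reports membrane failure.

So my rows must be cell bodies. I will draw them from calcein with no requirement for a nucleus or a round shape, include dead cells, flag dim bodies from transmitted light, and tabulate unsplittable clusters as colonies. Separately detected DNA pieces will be attached to their enclosing bodies, giving a fragment count and summed size. Where nothing stains, the row stays and size is blank.

Above each box I will print total cells and the percentages with fragmented and undetectable nuclei. First I will compare with blinded hand counts and search the full stacks for nuclei in other planes.

I do not know that this crosslinker causes signal loss. If it does, I will request lamin staining after fixation before claiming that nuclei are gone.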